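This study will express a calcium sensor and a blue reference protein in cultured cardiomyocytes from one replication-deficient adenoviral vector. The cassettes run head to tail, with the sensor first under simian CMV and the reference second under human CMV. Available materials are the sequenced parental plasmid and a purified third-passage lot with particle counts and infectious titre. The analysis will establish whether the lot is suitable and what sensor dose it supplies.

The primary endpoint will be retention of the sensor gene in viral DNA. Sharing only about 61% identity does not protect the two promoters from recombination, which can remove nearly all copies of the intervening gene by passage three. Titre, blue fluorescence and plasmid sequence will not count towards acceptance, because all can remain normal.

We will first map the expected deletion product, containing one hybrid promoter and the reference gene. Virus and plasmid will then be compared in digests that distinguish this product and release the sensor separately.

Digital PCR will provide the retained fraction, R = (sensor/backbone in virus) ÷ (sensor/backbone in plasmid). Sensor dose will be reported as vector genomes applied multiplied by R, and R will be treated as an upper limit on the intact fraction. No standard loss rate will be assumed, since existing evidence is sparse and qualitative.

Substantial deletion will trigger reconstruction with promoters of unrelated origin, namely human CMV and EF1α, and different polyadenylation signals. The replacement will undergo the same tests at the passage intended for use.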